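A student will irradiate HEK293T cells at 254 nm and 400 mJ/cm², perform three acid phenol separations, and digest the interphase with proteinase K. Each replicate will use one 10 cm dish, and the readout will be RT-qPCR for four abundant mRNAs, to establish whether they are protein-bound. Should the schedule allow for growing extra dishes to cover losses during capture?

Model answer: A modest sample is being purified through a linkage that may form only rarely, which can starve the final assay. In protein discovery this matters: UV probably attaches only a small fraction of bound proteins, and 0.1% formaldehyde recovers much more.

That protein loss may well occur here, but the student destroys the protein and measures RNA. A few crosslinks can carry a whole transcript to the interphase, however many of its other partners escape. Poor protein yield therefore does not alter the answer. The student should keep UV and schedule one dish per replicate, with the usual unirradiated control.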